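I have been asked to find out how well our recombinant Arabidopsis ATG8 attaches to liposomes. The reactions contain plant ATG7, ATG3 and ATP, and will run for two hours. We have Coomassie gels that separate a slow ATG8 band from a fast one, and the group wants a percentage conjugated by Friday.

I can't assume that fast means lipidated. ATG7 and ATP make a soluble AMPylated intermediate, which for LC3B can co-migrate with the product. Whether plant ATG8 behaves likewise needs checking.

Before adding detergent, I'll pellet the liposomes (180,000 × g, 30 minutes), then load equal proportions of pellet and supernatant. My percentage is 100 × fast pellet band / all ATG8 bands in both fractions.

I also need a reaction without ATG3, where a fast soluble band would point to the intermediate. Omitting ATP removes both species, so that alone can't distinguish them.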